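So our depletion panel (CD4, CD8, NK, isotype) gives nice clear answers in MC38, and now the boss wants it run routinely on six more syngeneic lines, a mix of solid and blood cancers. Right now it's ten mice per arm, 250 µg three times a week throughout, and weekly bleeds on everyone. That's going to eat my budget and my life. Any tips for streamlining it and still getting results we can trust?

I'd cut the dosing and bleeds first, then screen in stages. Give 200 µg twice in the few days before treatment starts, then weekly for CD4 (GK1.5) and CD8 (2.43), which usually holds depletion. NK cells can return sooner, so allow dosing every five to seven days. Confirm the schedule in three mice per antibody in each host strain, sampling just before the next dose. That should more than halve your antibody use.

Once that's validated, bleed three mice per arm early on, then check spleen and tumor in a few at endpoint, adding marrow for blood cancers. Tissue checks matter most when depletion has no effect, since clean blood doesn't guarantee a clean tumor. Use noncompeting stains, such as RM4-4 for CD4, CD8 beta, and NKp46 on CD3-negative cells.

Assuming you're asking what drives a treatment response, only run the panel in lines that respond. Start with untreated, treated plus isotype, and treated plus anti-CD8, adding CD4 and NK arms where CD8 loss doesn't explain the effect. If your boss needs all three answers for every line, run them together to share controls. Six to eight mice per arm often reveals complete loss of efficacy, but check that against each line's variability, and keep ten for uneven growers or partial effects. Keep randomization and blinded measurements, and repeat any result you'll build on, adding depletion-only and isotype-only arms.

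Check strains before ordering, because PK136 works in C57BL/6 but not BALB/c or DBA/2. Those need anti-asialo GM1, which also hits basophils and some activated T cells, and needs a rabbit control.

Before committing mice, stain all six lines with your depleting clones, ideally also as cells from an untreated tumor, gating out host lymphocytes. Tumors can carry markers from other lineages (MOPC315 myeloma may express CD4), and an antibody that hits the tumor can mask lost efficacy. For a positive line, consider deficient hosts or knocking the target out of the tumor, validating either first. Until direct action is excluded, report the subset's role as undetermined if efficacy holds or improves.

Finally, buy one bulk lot of each antibody and stagger the lines two at a time, with dosing on measurement days.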